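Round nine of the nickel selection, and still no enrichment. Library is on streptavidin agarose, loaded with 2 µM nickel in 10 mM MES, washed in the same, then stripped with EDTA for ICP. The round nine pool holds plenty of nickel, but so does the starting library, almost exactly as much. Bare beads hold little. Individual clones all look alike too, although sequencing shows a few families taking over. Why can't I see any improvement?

Your assay is probably measuring nickel bound to DNA in general. In 10 mM MES, little competes for the phosphates, and nickel also coordinates guanine, so one specific site per strand disappears into the background. That would explain why the library, pool and clones all match.

Compare the starting library and round nine with 100 mM NaCl and 2 mM magnesium in both load and wash, at 0.2 and 2 µM nickel. Also try 5 mM magnesium chloride alone at pH 6.0, since mixed salts can leave background binding even with magnesium present. The best medium for nickel needs testing, so wash thoroughly and look for the one where the starting library holds least relative to the pool. Express results as nickel per strand, and calculate the fraction captured. If the beads take nearly everything you add, the assay cannot show improvement, so use less DNA. If the pool now pulls ahead, rescreen the leading families that way.

If they still match, the selection may have had the same weakness, with families winning through PCR bias or, in capture SELEX, spontaneous release. Run one round in parallel with and without nickel and compare recovered DNA by qPCR. Equal recovery means nickel isn't driving enrichment. Restart from an early pool in the medium with the lowest background, with counterselection against medium alone and then cobalt and zinc, and keep PCR cycles low.

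Before discarding anything, test the top three families against scrambles (or poly-T for guanine-rich families) by strand displacement or ITC. A real binder can lose its nickel during washing and look ordinary by ICP.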